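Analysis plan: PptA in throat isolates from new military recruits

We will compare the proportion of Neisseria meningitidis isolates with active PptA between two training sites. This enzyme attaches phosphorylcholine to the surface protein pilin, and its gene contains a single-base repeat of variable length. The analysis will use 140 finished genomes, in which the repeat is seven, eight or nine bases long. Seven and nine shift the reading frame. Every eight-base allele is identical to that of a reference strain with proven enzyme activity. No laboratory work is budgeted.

Isolates will be classified by reading frame. Those with eight bases will be scored ON, and those with seven or nine will be scored OFF. For each site, we will divide the ON count by the number of isolates from that site. We will then report the difference between the two proportions with a 95% confidence interval.

Scoring by frame overcounts activity when a collection contains an allele that is in frame but does not deliver the modification. Meningococcal PptA has such an allele: with an eleven-base repeat, the frame is preserved, yet no detectable phosphorylcholine is added to pilin. A collection containing that length would need those isolates moved to the OFF group.

Our genomes contain just one in-frame allele, and it matches a form already proven active. Frame and predicted function therefore agree for all 140 isolates, and none needs to be held back as uncertain. The comparison will go ahead on the sequence calls alone, with the outcome described as the predicted active fraction at each site.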